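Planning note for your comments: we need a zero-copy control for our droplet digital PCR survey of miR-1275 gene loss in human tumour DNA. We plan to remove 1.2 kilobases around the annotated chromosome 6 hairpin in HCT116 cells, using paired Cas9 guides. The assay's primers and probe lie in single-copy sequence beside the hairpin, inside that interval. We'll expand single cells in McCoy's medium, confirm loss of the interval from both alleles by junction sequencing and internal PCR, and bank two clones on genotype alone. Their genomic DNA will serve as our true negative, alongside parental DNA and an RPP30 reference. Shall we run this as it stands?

The control needs to contain amplifiable human DNA with no template for the target assay. The first possible problem is related sequence elsewhere, since some microRNA hairpins derive from repeats or have paralogues. Here the primers and probe sit in single-copy flanking sequence within the deletion, so similar hairpins should contribute no signal.

Next comes the possibility that the target survives editing. Paired guides can invert the interval, or the excised fragment can reinsert elsewhere, and junction sequencing alone could miss a retained copy. The internal PCR addresses both outcomes. HCT116 is also near diploid, and any unexpected extra allele would show up in that same test, as would appreciable contamination with unedited cells.

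Loss of the microRNA or a nearby regulatory element might alter growth, but there is no clear reason to expect this small deletion to prevent clone recovery. Because the product is genomic DNA, changes in expression or behaviour would not compromise it, and selection on genotype alone is appropriate. The mismatch repair defect in HCT116 will generate small mutations during expansion, but these cannot restore a deleted interval and are unlikely to hit the short RPP30 amplicon. Even a clonal change in reference copy number would leave the target at zero, and two clones alongside parental DNA provide a comparison.

None of these risks is likely to escape the checks already planned. The clones can be expected, with high confidence, to give RPP30-positive droplets and only background in the target channel. The plan should be run as it stands.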